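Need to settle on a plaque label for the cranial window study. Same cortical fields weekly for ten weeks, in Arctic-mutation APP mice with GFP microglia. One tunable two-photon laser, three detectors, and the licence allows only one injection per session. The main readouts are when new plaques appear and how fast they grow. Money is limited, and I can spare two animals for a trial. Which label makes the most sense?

I would choose methoxy-X04. It is inexpensive, separates well from GFP and needs one intraperitoneal injection, typically 5 to 10 mg/kg, 24 hours before each session. Take sequential stacks at about 750 to 800 nm for plaques and 920 nm for GFP, using the third detector to identify autofluorescence.

The catch is that Arctic deposits can stain weakly, depending on the line, so you may be measuring only compact cores. Image both trial animals at the study's starting age for two or three weeks, then immunostain for amyloid beta to see what was missed.

If small plaques escape detection in the first, try the red-emitting oligothiophene HS-169 in the second, provided your licence covers intravenous dosing. Keep dose, timing and laser power constant, since brighter labelling mimics growth.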